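A total named after one contributor overstates it whenever something else adds in. I met this twice in today's reading.

In gel assays, extra free DNA after adding a small molecule is credited to a protein releasing its binding site. But the molecule can also free DNA by preventing protein and DNA from clumping, which exaggerates the weakening of binding.

In drug metabolism, disappearance from a liver preparation is credited to enzymes. Yet a greasy drug can vanish without being metabolised, possibly by sticking to surfaces. The loss differs inexplicably between preparations, so a borrowed control won't correct it.

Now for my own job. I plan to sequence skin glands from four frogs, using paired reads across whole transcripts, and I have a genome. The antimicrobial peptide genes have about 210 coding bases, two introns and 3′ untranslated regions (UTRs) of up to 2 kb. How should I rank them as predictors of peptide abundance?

Transcripts per million (TPM) would be another pooled figure, flattering any gene whose wanted part contributes little. Coding reads are my true release or true metabolism, and UTR reads are the rest. Some ant peptide genes have deep UTR coverage and little coding coverage, for unknown reasons, so a barely produced peptide can rank near the top. In frogs I can only suspect this. Unlike the pharmacologist, I need no extra incubation, because read positions separate the contributions.

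I will align to the genome, check the coding boundaries, and rank on aligned coding bases divided by coding length, normalised within each sample. Then I will view every leading gene's coverage, confirm that reads span the mature peptide, and prefer the coding rank wherever UTR reads cause disagreement.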